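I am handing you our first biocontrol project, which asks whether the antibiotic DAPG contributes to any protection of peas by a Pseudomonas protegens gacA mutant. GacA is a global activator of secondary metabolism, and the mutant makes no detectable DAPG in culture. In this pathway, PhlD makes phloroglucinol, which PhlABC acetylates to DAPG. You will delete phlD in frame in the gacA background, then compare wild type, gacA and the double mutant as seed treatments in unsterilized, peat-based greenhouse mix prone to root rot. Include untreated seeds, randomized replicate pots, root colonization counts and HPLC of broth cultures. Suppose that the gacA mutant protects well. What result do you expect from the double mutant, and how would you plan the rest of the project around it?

The easy prediction is that removing phlD changes nothing, because the gacA mutant already makes no detectable DAPG. Whether that would exclude DAPG depends on what each strain can make in a pot.

Broth may mislead, since losing GacA represses the pathway without removing it. A strain making one percent of the wild-type amount could escape HPLC detection yet deliver some antibiotic over several days on a seed. Your deletion tests that possibility, provided it really abolishes production.

However, it removes only the supply of phloroglucinol, and being in frame, it preserves PhlABC. Pure broth offers no other source, whereas unsterilized peat contains other microbes and decaying plant phenolics. I know from general microbiology that flavonoid breakdown can release phloroglucinol and that pseudomonads can take it up. A plausible rhizosphere level of 100 nanograms of DAPG per gram of root is half a nanomole, requiring only about 60 nanograms of precursor. Ten million cells could make that in three days at roughly a hundred molecules per cell per second, which modest residual enzyme might manage. Competitors may consume the precursor first, so this is only a risk, but broth HPLC would never reveal it.

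Phloroglucinol also regulates pyoluteorin in this species, which could complicate a loss of protection. That pathway is itself strongly dependent on GacA, so I give it little weight here. Poor establishment would show in your colonization counts.

I therefore expect, with moderate confidence, that the double mutant will protect about as well as its gacA parent. The likeliest reason is another mechanism, such as competition for iron or seed exudates, but DAPG made from borrowed precursor would give the same result.

Before building the project around another mechanism, I would delete the whole phlACBD set in the gacA background and run that strain in the same trial. If it protects equally well, the inoculant's own DAPG is dispensable and we move on. If it colonizes normally but protects less than the double mutant, the project should turn to conversion of externally supplied phloroglucinol.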